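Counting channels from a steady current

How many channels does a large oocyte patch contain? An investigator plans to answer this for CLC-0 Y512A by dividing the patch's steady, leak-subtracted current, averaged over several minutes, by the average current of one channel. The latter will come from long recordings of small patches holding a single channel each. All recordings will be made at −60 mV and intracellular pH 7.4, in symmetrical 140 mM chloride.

Begin by deciding which open probability the calculation requires. Although inactivation is suppressed in Y512A, the channel frequently closes both pores under these conditions, and some closures are brief enough to blend with fast gating. When the fast gate itself is the subject, these can depress its apparent open probability and opening rate. C212S is then the better background, and excluding zero-current events over 50 ms is a workable treatment for either mutant.

Here the required quantity is the average current of a channel. Channels in the large patch pass through every kind of closure, and all of those closures reduce the steady current. The single-channel average must include them too, whichever gate is responsible. The ordinary analysis is therefore correct.

1. Let each patch reach a steady state, and record for long enough to sample many of the long closures.
2. Confirm that each small patch shows three equally spaced levels and no further ones, as expected of one channel with two pores.
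3. Filter at 100 Hz, take the closed level as zero, and measure the single-pore current i from the spacing of adjacent levels.
4. Idealize the entire record and total the times T₀, T₁ and T₂ with zero, one and two pores open. Keep even the longest closures in T₀.
5. Calculate the overall open probability, P = (T₁/2 + T₂)/(T₀ + T₁ + T₂), and the mean current per channel, 2iP. This should agree with a direct average of the baseline-corrected trace.
6. Average that current over several single-channel patches, and divide it into the large patch's current I to obtain N = I/(2iP).

Removing long closures would overstate the current each channel supplies and so undercount the channels. Use the complete records to calculate N.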